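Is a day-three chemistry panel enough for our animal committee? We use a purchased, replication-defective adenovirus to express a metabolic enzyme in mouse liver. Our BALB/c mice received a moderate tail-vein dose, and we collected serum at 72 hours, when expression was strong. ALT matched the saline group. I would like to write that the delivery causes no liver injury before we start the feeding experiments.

Best answer: You need a bleed at about 12 hours as well. Incoming adenovirus capsids can kill Kupffer cells, the liver's macrophages, without any replication. The enzyme rise that accompanies this can disappear by day three, so your result fits both an unharmed liver and one that has recovered.

Dose a fresh cohort and sample it, saline mice included, at 12 hours and again at 48–72 hours. Keep that second sample because injury linked to viral gene expression develops later and can be severe. Request ALT and AST for hepatocyte damage, plus LDH as a nonspecific sign of Kupffer cell death. Compare with saline at each time, using ANOVA and Dunnett's test if you have several dose groups. Note the particle dose, and check weights and behavior against the chemistry.

The 12-hour choice comes from limited evidence with Δ24 oncolytic vectors, and laboratories disagree about late injury. Check the timing for your construct with a small saline-controlled pilot at 6, 12, 24, 48 and 72 hours. For now, report only that ALT was normal at 72 hours.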